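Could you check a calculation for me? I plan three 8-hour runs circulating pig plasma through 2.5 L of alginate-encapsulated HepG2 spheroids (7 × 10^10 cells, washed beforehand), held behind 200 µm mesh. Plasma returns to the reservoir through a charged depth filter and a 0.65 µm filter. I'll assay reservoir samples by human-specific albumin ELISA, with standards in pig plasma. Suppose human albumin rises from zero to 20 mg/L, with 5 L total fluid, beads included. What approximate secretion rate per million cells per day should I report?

Albumin diffuses out of alginate and passes through both mesh and filters, and your ELISA distinguishes it from the pig protein, so its accumulation measures secretion. The charged filter could bind some, but pig albumin, at roughly 30 g/L, is in more than a thousandfold excess and competes for the same sites, making the human albumin loss negligible.

So 20 mg/L in 5 L gives 100 mg over 8 hours, equivalent to 300 mg per day. Your 7 × 10^10 cells are 70,000 million, and 300,000 µg divided by 70,000 is about 4.3. I'd report approximately 4 µg of albumin per million cells per day, a plausible rate for HepG2 spheroids.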